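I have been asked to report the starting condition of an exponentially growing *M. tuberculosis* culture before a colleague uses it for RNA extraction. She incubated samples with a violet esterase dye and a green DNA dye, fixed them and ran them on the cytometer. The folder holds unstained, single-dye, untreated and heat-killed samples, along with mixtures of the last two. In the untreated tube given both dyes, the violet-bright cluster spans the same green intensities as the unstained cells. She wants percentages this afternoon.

My first thought is to set quadrants on the unstained tube. With calcein violet-AM and Sytox green, that goes wrong when live cells pick up background Sytox signal. The line then cuts through the healthy cluster, and the low live fraction is easily blamed on poor loading or fixation. In that case I would need a polygon extending around the stained live cells.

Here, though, the stained cluster is no greener than the unstained cells. A line that clears one will clear the other, so ordinary quadrants will do.

1. I will select cells on scatter, using the same selection for every file.
2. I will plot calcein, read with 405 nm excitation and a 450/50 filter, against Sytox, read with 488 nm and 530/40.
3. I will check the single-dye tubes for spillover and compensate if needed.
4. I will place the quadrant lines just beyond the unstained cloud, leaving over 95% of it double-negative.
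5. I will confirm that heat-killed cells fall in the Sytox-only quadrant, which also shows that the green dye worked.
6. I will check that the mixtures return roughly the proportions in which they were prepared.
7. I will apply the quadrants unchanged to the untreated sample and report all four percentages.

For a culture in exponential growth, I expect about 90–95% calcein-only and 0–5% Sytox-only. That expectation rests on one strain in one laboratory, so her own controls carry more weight. Calcein loads well and both stains survive formaldehyde, which leaves me no correction to make for either step.

My note to her will say that the quadrants came from unstained cells and that the percentages describe esterase activity and membrane damage. If she also needs to know how many cells can regrow, she will need colony counts.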